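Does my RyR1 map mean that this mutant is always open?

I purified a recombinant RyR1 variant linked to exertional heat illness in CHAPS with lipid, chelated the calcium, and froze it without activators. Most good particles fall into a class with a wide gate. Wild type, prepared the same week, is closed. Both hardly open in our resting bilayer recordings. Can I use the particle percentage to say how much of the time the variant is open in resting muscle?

No. Your preparation may be supplying the stimulus. CHAPS with lipid appears to favor opening, and a mutation that loosens closed-state contacts can let that bias win. Wild type can resist the same push, so its closed map does not show that the conditions are neutral.

Test for sensitization by recording both channels with 2 mM ATP at 40 nM free calcium. Your resting traces are both too close to zero to separate them. If this explanation holds, the variant should open much more. Look for the same ranking as on the grids, without expecting equal values.

Also confirm that detergent, buffer, grid support and processing really matched, because the fractions mean little otherwise. Check the inner helices along with the gate radius when assigning states.

If all that holds, report that the variant opens more readily than wild type under identical solubilized conditions, and take resting open probability from the bilayers. Describe detergent as the probable cause. Evidence for it is thin, and you would need to vary detergent alone to test it.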